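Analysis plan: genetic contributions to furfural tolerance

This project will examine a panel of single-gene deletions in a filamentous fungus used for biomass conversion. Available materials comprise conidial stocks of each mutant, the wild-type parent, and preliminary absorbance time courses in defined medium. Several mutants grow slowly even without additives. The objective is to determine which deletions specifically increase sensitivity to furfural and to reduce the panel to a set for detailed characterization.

**Decision rule.** No strain will be excluded on absorbance alone. Sensitivity on agar can coexist with normal microplate growth, so a liquid prescreen could remove true positives. The entire panel will undergo both assays, and exclusion will require an absence of sensitivity in both.

**Conditions.** Wild type will be calibrated in each assay, beginning at 0, 15, 30 and 60 mM. Because differences can be dose-specific, screening will include an untreated control, a moderate dose and a strong dose. Carbon source and inoculum will be fixed. Each of three independent replicates will include wild type.

**Agar outcomes.** Colony radius will be recorded over several days. Plates showing no growth during the first two days will remain under observation. Time to onset will be reported, and extension rate will be fitted only to subsequent points. For each strain, R will equal treated rate divided by untreated rate. The index S = R(mutant) / R(wild type) will adjust for baseline growth defects, with values under one indicating sensitivity.

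**Microplate outcomes.** Readings will be collected every 15 minutes for approximately 20 hours and corrected for matched blanks and initial absorbance. Lag delay will equal treated minus untreated detection time. Inhibition will equal 1 − (treated endpoint / untreated endpoint). Area under the curve will not be used, because it merges outcomes that can vary independently.

**Classification and validation.** Variation among wild-type replicates will define each cutoff. Strains reproducibly sensitive on any outcome will advance to complementation in the assay concerned, germination counts at four and six hours, and retesting on the process substrate. Constitutive expression will be assessed for improved tolerance.

**Limitations.** Disagreement between these assays is sparsely documented and unexplained. Neither will be treated as complete, and we will tabulate the hits found only on agar, only in liquid, and in both.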